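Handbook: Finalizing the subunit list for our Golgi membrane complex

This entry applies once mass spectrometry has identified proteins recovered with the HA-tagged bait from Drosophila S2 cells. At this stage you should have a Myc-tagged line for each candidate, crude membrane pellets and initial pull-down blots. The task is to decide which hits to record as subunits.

1. Run gently solubilized membranes on native PAGE and detect both tags. Shared migration leads the decision because it reports on the assembled complex.
2. Probe untagged S2 membranes with both antibodies. Anti-HA background can mimic a large complex.
3. Immunoprecipitate both ways with negative controls. Load about 1% of input, 3–10% of eluate for the captured protein, and the rest for its scarcer partner.
4. Record a subunit when co-migration repeats and either direction is specific. Demanding both can eliminate most true members. Co-migration alone is provisional.
5. When a native band is absent, lower the detergent stepwise before rejecting, downgrading or retagging. Detergent can remove one member while the bait band stays sharp. Record "associated" if co-precipitation remains the only evidence.
6. For doubtful hits, deplete a known subunit and run native and denaturing blots. A protein can leave the complex without becoming less abundant.
7. Verify that our complex withstands native gels across your detergent range. These rules require an intact complex, and they have not held equally well in all labs.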